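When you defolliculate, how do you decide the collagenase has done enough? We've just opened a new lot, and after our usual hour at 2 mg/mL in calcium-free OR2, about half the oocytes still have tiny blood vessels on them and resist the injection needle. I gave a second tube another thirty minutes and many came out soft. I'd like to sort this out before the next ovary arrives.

I'd go by how the oocytes look, and stop when most are free of the clumps and roughly 70 to 80 percent have lost their follicle layer. Waiting for the last ones overdigests the rest. Vessels and needle resistance mean the follicle is still on, whereas a properly stripped cell is smooth, round and firm, with its vitelline envelope intact. Your new lot probably has less collagenase activity relative to its other proteases, so extra time damages cells before it finishes the job. Ninety minutes without calcium may also have contributed.

Before the ovary arrives, compare the two lot certificates, looking at collagenase units and the caseinase, clostripain and tryptic activities. Matching the old collagenase units per mL gives you a starting point, but you'll still need a small trial.

On the day, tease the tissue into clumps of about 10 to 20 oocytes and rinse until the calcium-free OR2 runs clear, since uneven clumps digest unevenly. Keep most in ND96 and try small, equal portions at 1.5, 2 and 3 mg/mL, rocking gently at a consistent 18 to 22 °C. From 40 minutes, inspect about twenty cells every ten minutes and move a sample into wash solution. If digestion stalls, try fresh enzyme at around 45 minutes.

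At the endpoint, wash five times in calcium-free OR2, then swirl or pass them gently through a wide, fire-polished pipette. Ten minutes of rocking without enzyme often sheds loosened follicles, so your usual hour plus this step may be all you need. Return them to ND96 with calcium, and choose the condition that gives the most firm, easily injected cells the next morning, because damage often shows up overnight.

If no condition gives both clean and healthy cells, stop early and peel the remainder with fine forceps, then request samples of other lots and reserve the best. Your one-hour batch can be rescued by peeling too, but discard the soft ones.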